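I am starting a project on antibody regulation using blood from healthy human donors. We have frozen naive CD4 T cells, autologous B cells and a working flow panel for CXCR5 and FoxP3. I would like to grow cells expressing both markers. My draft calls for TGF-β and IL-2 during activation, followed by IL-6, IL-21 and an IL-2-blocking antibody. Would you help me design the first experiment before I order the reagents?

Make a simpler culture your lead candidate. In naive mouse cells, TGF-β alone supplies the signal for both markers during activation, and self-made IL-2 maintains FoxP3. Supplementary IL-2 holds CXCR5 down, while everything in your second stage undermines newly induced FoxP3. This comes from one laboratory's mouse work and may not hold in humans, so pilot it across several donors.

Put 4×10⁴ cells in 200 µL complete RPMI into flat-bottom wells coated with anti-human CD3 and CD28, each at 2 µg/mL. Immediately add TGF-β, titrated around 5 ng/mL, and antibodies against IFN-γ and IL-4, initially 10 µg/mL each. Do not supplement or block IL-2, and do not replate. Alongside, run wells without TGF-β, with IL-2, and with IL-6 plus IL-21.

Stain for CXCR5 and intracellular FoxP3 on day 3.5, without assuming the mouse yield of about 40%. Human T cells can express FoxP3 simply through activation, so test whether the product suppresses Tfh-driven antibody switching in your B cells before calling it regulatory.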